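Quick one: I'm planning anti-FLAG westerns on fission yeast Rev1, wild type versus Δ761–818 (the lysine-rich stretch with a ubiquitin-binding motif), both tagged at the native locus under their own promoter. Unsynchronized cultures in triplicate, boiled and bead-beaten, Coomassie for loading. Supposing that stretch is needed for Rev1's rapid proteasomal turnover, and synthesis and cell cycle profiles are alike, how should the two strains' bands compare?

Let's start with what makes the band: antibody binding to FLAG on denatured, extracted protein. Both versions carry the same tag, so signal per molecule should be similar, and boiling limits proteolysis during extraction. Abundance reflects synthesis divided by the rate constant for removal. With synthesis and cell cycle profiles matched, slower removal gives us more Rev1.

Could something else supply or hide that signal? A cross-reacting yeast protein would have to run with Rev1 and rival its intensity. An untagged lane checks that, and we have a built-in identifier, since losing 58 residues should shift the real band down by roughly 6 to 7 kDa. If the stretch did nothing for turnover, we would see that shifted band at about wild-type intensity.

We might also wonder whether losing the ubiquitin-binding motif, rather than the lysines, changes abundance. That matters for assigning a mechanism, but our supposition concerns the whole stretch, and either route gives stabilization. To reverse the prediction, the deletion would have to create a new, comparably fast degradation route, for instance through misfolding, and nothing here points to that.

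So we expect a clearly stronger, slightly faster-migrating Δ761–818 band at equal Coomassie loading, with wild type comparatively faint. The increase may be smaller than the change in degradation rate, because growth still dilutes a stable protein and unsynchronized cultures average over the cycle.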